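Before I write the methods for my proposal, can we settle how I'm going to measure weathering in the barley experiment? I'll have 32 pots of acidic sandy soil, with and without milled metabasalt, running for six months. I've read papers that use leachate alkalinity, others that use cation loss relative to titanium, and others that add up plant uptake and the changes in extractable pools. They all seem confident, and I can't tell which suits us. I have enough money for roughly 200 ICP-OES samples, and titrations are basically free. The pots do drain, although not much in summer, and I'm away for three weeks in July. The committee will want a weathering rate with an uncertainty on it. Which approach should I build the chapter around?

Build it around the cation budget: plant uptake plus the change in extractable pools plus leachate export, each relative to controls. In acidic soil, much of the alkalinity is consumed before it drains, and six months' loss relative to titanium will probably be smaller than the sampling noise.

1. Use 16 pots per treatment in randomised blocks, weighing the soil and rock into each.
2. Allocate 64 ICP samples to initial and final ammonium acetate extracts, 32 to whole-plant digests including washed roots, and 64 to leachate, as two volume-weighted composites per pot. That leaves 40 for rock digests and extracts, irrigation water, blanks and reference materials.
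3. Take the initial samples just after mixing, and extract the fresh rock alone to size its contribution. Milled rock can lose extractability as it weathers, so subtracting this baseline can cancel real release, while ignoring it can count undissolved rock. Calculate the rate both ways.
4. Record drainage volumes, titrate fresh subsamples for alkalinity, and acidify the ICP portions. For July, fit drip irrigation and covered, oversized bottles, and ask someone to check weekly.
5. Report the treatment minus control difference in Ca and Mg, as moles of charge per kilogram of rock over six months, with a 95% confidence interval from the variation among pots. Give leachate plus plant uptake separately as a minimum, and don't let a fall in the extractable pool cancel it.

Call the total a net release rate, since it misses cations held in secondary minerals. Measure the rock's carbonate content now, because metabasalt often carries calcite that could dominate the Ca signal. Archive soil for titanium analysis in case weathering proves unexpectedly fast.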